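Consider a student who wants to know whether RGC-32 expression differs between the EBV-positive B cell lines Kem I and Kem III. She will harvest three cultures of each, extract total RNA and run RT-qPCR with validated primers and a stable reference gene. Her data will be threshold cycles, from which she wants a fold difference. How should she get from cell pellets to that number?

A signal depends on what reaches the detector. On western blots of such lines, RGC-32 protein can go unseen unless the SDS sample buffer includes 300 mM NaCl. Her signal comes from extracted RNA, so that buffer plays no part.

With efficient primers, each cycle doubles the product, making starting template proportional to 2^(−Ct). Dividing by the reference gives 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Dividing Kem III by Kem I then gives 2^(−ΔΔCt). She should extract RNA as usual and report that ratio.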